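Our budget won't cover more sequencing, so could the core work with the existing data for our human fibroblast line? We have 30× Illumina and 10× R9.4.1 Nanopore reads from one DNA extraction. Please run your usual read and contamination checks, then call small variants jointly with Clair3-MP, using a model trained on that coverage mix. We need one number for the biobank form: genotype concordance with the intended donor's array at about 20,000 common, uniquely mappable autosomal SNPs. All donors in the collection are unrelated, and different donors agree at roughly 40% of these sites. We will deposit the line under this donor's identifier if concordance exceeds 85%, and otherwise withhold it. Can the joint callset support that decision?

Your threshold has to separate a true match, expected near 100%, from an unrelated donor at about 40%. Across 20,000 sites, the correct line would need some 3,000 discordant genotypes to fail, while a wrong line would need about 9,000 extra agreements to pass. Sampling noise is under a percentage point, so only a large systematic error could do either.

The Nanopore reads are the obvious candidate, since 10× R9.4.1 data are thin and error-prone, especially for indels in homopolymers. However, you are scoring uniquely mappable SNPs, where 30× Illumina supplies about 15 reads per allele at a heterozygous site. That alone should give better than 99% accuracy, and a model trained on your coverage mix has no plausible reason to overturn such evidence at thousands of positions. The joint calls need not improve on Illumina alone to be adequate.

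Changes in culture are also too small to matter. New point mutations will hardly touch these sites, and even loss of heterozygosity across a large chromosome would alter only about 3 to 4% of the genotypes.

Because both datasets come from one extraction, they would share any swap or mixture. The donor's array is an independent reference, though, so a swap would score near 40%, and there are no relatives in the collection to give a near match. A mixture substantial enough to shift the calls would distort allele balance in the contamination checks you have requested.

That leaves sites where the line matches the reference genome, which are absent from a variant-only file. Calculating genotype concordance at the array positions includes those reference calls, and your depth is ample to make them.

The joint callset can support your decision without further sequencing. Go ahead as planned, depositing the line if concordance exceeds 85% and withholding it otherwise.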